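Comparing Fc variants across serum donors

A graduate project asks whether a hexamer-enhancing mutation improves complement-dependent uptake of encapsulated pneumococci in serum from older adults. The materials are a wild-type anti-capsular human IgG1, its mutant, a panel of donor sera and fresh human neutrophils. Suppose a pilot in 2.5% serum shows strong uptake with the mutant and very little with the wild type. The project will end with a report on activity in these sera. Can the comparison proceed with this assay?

Yes, it can. A phagocytosis assay describes what an antibody does in the serum supplied, and trouble comes when that result is carried into another species. A wild-type pneumococcal IgG1 can seem almost inactive in dilute human serum yet support uptake in mouse serum and protect mice. Anyone planning a mouse study with such a pair should therefore check recipient serum and include a higher parent dose.

This project ends with the donors' sera. Human complement activity is the subject of the report, and human serum is the right material for measuring it. The usual procedure applies.

1. Prepare matched twofold dilutions of wild type and mutant. Run both with each donor's serum on the same plate, so that the comparison is paired.
2. Opsonize fluorescent bacteria with antibody in 2.5% IgG/IgM-depleted serum for 20 minutes at 37°C. Depletion limits the contribution of the donor's own anti-pneumococcal antibodies.
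3. Include no-antibody and irrelevant-IgG wells to measure background. Add heat-inactivated serum to test whether uptake needs heat-labile activity, the standard indication of complement.
4. Add one human neutrophil per ten bacteria and shake for 30 minutes at 37°C. Use the same neutrophil preparation for wells that will be compared directly.
5. Read by flow cytometry with fixed settings, and compare raw fluorescence across the dilution series for each donor.
6. Confirm the pattern in 5% normal serum, again with a no-antibody control, because the donor's own antibodies are now present.

The report should give the serum concentration with each result, since the curves describe those conditions. If the mutant's lead holds across donors and is lost on heating, conclude that the mutation improves complement-dependent uptake in these sera. Proceed with the human assay as planned.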